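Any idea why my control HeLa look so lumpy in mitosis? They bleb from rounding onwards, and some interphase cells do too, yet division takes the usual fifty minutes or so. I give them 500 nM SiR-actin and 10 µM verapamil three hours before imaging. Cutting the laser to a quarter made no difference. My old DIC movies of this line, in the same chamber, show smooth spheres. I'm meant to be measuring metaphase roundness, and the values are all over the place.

My best bet is the staining mix. SiR-actin binds tightly to actin filaments and stabilises them, and verapamil raises the intracellular dose by blocking efflux. Together they can make HeLa bleb within an hour, even in interphase, while division runs on time. Your laser test argues against light damage.

Switch to SiR-XActin, a different compound that binds much more weakly and disturbs actin less. Add 1 µM about two hours before imaging, without verapamil. Don't wash, and include it in any replacement medium, because the signal washes out quickly. Simply lowering SiR-actin is unreliable, as even 100 nM for six hours can cause blebs and aggregates.

To confirm, run five wells with matched DMSO: vehicle, verapamil alone, SiR-actin alone, both, and SiR-XActin. Score blebbing by DIC only, over your full staining and imaging time. Brief polar blebbing in anaphase is normal. Blebbing with SiR-actin alone or only in the combination points to that probe, whereas blebbing with verapamil alone implicates that drug. If the vehicle cells also bleb, check medium osmolality and mycoplasma, and thaw a fresh vial. Accept the new stain only if roundness matches the vehicle cells in DIC.

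Since roundness only needs an outline, you could also drop the probe and use DIC, a membrane stain such as CellMask or GFP-CAAX. Measure at the equatorial plane at a fixed point, such as the last frame before anaphase. I wouldn't use the existing values as controls, since blebs distort the outline, and any treated cells stained this way will need repeating too.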